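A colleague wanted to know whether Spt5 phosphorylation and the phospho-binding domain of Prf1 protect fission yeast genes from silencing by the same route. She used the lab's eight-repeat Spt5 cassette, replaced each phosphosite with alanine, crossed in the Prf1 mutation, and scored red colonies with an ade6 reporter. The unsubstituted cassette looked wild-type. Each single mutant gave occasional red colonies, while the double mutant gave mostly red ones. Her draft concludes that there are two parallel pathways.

Such data can arise within one pathway when missing repeats remove a buffer against the combined defect. Native Spt5 has eighteen repeats, so her double mutant is really a triple mutant. Her control cannot exclude this, nor would finding that the phosphosite mutant behaves alike at both lengths. She should substitute all eighteen repeats at the endogenous locus and redo the cross before assigning pathways. If that double mutant resembles the stronger single, a shared pathway is supported. Evidence for such reversals is limited, so she needs the cross to know.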